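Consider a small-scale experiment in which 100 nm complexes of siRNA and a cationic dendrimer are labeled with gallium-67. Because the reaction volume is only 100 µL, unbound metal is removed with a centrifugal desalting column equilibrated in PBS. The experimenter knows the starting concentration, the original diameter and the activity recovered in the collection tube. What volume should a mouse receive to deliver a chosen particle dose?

Repulsion keeps these complexes apart. Salt screens it, and resin contact may encourage sticking, so desalting can yield micron-sized clusters that counting cannot distinguish from individual particles. Since clusters can lodge in lungs, remove them with 0.22 µm PVDF, which passes 100 nm complexes.

Dilution and losses now invalidate the starting concentration. Measure the filtrate concentration C against particle standards. Dose D per kilogram at body mass M requires CV = DM, so inject V = DM/C.

Extending this to spin columns is an inference, so first check size, recovery and siRNA retention using stable gallium.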